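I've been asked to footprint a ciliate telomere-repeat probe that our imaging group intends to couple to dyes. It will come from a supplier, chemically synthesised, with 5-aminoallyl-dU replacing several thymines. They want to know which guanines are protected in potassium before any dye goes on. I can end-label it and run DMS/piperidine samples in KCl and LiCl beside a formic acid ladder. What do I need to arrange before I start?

I need the substituted positions marked on the sequence first. In enzymatically made aptamer DNA, aminoallyl-dU gives cleavage bands with both formic acid/piperidine and DMS/piperidine. If that happens here, simple counting could turn a loop residue into a guanine and misplace the following repeats.

I'll make the ladder from the modified probe and allow for A, G and aminoallyl-dU there, and G and aminoallyl-dU in the DMS lanes, without forcing a band onto every site. I'll also order the thymine version, take both through DMS/piperidine in lithium, and run them side by side. Extra bands at substituted positions are what I'm looking for, judged by pattern since mobility may shift.

Is this sure to apply to my probe? I can rely on the effect in enzymatically made aptamers, where protected tracts remain mappable. It isn't established for chemically synthesised strands, so the thymine comparison is worth trying to identify my bands. I'll order both strands, flag any extra bands, and report protection only for the modified probe's guanines.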